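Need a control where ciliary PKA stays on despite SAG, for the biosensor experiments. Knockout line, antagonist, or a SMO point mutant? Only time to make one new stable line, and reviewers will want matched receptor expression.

I'd make the SMO point mutant, specifically mouse A635S in the PKA pseudosubstrate (PKI) motif of the proximal C-tail. It should still enter cilia with SAG but inhibit PKA less, though activity may not reach the null level. Avoid W622A/R632A/R633A (WRR), which fails to induce Gli1 yet can still suppress a ciliary PKA reporter. Express A635S in Smo-null cells with the same tag, promoter and ideally integration site as your wild-type rescue. Sort for matched expression, then confirm comparable ciliary SMO after SAG, since total levels can mislead.

- A knockout is better for showing SMO dependence, but cannot match receptor expression. Your null parent provides this control for free.
- SANT-1 or vismodegib, around 1 µM against 100 nM SAG, is better if you lack a null background, though both also block ciliary SMO accumulation.

These mutants may not behave this way in every system, so test the construct transiently against wild type and null before committing, using forskolin and H89 to bracket the sensor's range.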